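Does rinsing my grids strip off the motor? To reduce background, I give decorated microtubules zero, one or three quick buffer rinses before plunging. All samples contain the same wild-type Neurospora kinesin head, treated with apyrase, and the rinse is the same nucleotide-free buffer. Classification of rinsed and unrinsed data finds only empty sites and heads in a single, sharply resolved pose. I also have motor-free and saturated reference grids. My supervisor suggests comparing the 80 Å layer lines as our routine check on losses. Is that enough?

**Best answer:** Yes, that comparison will tell you how much motor each rinse removes.

The time to distrust it is when samples might differ in how firmly the heads hold their position, as in a panel of mutants or nucleotide states. A head that sways while attached contributes less to the periodic signal, so coverage must then be judged from the density outside the wall, supported by a pelleting assay. Here, one wild-type protein stays in its rigid, nucleotide-free state, and you see the same well-defined pose before and after rinsing. A fading line therefore means that heads have left.

Start by discarding broken or flattened microtubules, noting how many you reject in case rinsing also damages them. Cut all the others into segments of equal length, including those that look naked. Compare sets with the same protofilament number and similar defocus and ice thickness, since extra blotting can change the ice.

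Next, orient the segments and compute a mean power spectrum for each treatment and both references. Measure the area of the 80 Å peak above its local background, using an identical window every time. Subtract the motor-free value from each measurement and call the remainder S.

For rigid heads spread fairly evenly over the filaments, S is approximately proportional to occupancy squared. The fraction of full decoration is therefore √(S_sample/S_saturated). Take care not to report the raw ratio, because a signal that has halved still represents about 70% coverage. Divide each rinsed sample's coverage by the unrinsed value to find the fraction retained.

Finally, bootstrap over micrographs for confidence intervals and repeat on independently prepared grids. Adopt the smallest number of rinses that gives an acceptable background, provided its coverage stays within the scatter of your unrinsed grids. If even one rinse costs too much, skip rinsing and try applying less motor.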